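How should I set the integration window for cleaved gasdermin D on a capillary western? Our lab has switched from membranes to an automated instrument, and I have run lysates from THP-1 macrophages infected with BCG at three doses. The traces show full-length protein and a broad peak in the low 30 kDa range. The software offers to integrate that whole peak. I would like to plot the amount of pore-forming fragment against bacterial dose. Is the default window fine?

Let a biological standard set the window. Mycobacteria-infected THP-1 cells can contain two gasdermin D fragments only 1–2 kDa apart, just one of which migrates like the pore-forming fragment. Your instrument separates by size, so a broad peak could contain both. A second antibody may also detect both.

Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Include that lysate in the same run as your infected samples and time-matched uninfected cells. Integrate only the peak that co-migrates with the standard's fragment, and normalize to your loading control. Because positions vary slightly between capillaries, settle doubtful matches by mixing standard into a sample and seeing which peak grows. Report any neighbor separately as unassigned. Including an equally large neighbor would double your estimate.

If the peak stays broad, run the lysates well down a 12% Bis-Tris gel and quantify there. Evidence for the doublet is limited and comes from conventional blots, so that gel also checks whether your samples have it.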